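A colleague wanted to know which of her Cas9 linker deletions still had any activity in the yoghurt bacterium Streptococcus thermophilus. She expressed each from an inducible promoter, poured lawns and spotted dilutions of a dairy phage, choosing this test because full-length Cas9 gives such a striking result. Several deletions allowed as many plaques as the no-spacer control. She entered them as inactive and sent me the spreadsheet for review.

I replied that those entries should read "no phage protection". However impressive the parent looks, successive rounds of infection can conceal partial defence, whereas a transformant depends on plasmid establishment in one cell. She should make three batches of pre-induced competent cells per strain and introduce empty vector, a protospacer plasmid with a functional PAM, and its escape mutant. The score is log10(empty/target colonies per microgram), minus the no-spacer score. A repeatable reduction that the escape mutation abolishes means activity. Support for this approach is narrow, so she should include a known weakened control.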